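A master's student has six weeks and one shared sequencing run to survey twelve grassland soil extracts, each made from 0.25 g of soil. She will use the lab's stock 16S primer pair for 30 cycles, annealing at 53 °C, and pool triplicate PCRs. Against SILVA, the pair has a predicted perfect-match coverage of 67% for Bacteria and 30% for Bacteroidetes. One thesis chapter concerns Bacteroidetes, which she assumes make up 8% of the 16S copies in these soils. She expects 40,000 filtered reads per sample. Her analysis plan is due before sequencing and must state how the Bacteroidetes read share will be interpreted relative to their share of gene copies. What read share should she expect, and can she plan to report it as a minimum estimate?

The tempting calculation is 8% times 30/67, which gives about 3.6%. That assumes that perfectly matched templates amplify equally, that mismatched ones contribute nothing, and that her soils resemble SILVA. But coverage counts database entries, including many gut and marine Bacteroidetes, and the few lineages dominating her grassland could be mostly matched or mostly mismatched.

Would a mismatch exclude them anyway? One near the 3′ end can suppress amplification badly, but a single internal or 5′ mismatch is often tolerated, and 53 °C is fairly permissive for typical 16S primers. Once a template has been copied, its descendants carry the primer sequence, so the penalty does not compound through all 30 cycles. Much of the nominally missed 70% could therefore amplify, and the coverage figures don't tell us how much.

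Depth isn't the difficulty, since even 3.6% would give about 1,440 of her 40,000 reads. Pooling triplicates reduces random PCR variation, though it leaves any systematic bias intact.

Could she still call the result a minimum, on the grounds that mismatches only lose reads? That fails because a share has a denominator. A third of bacterial entries also lack a perfect match, and if abundant groups amplify worse than her Bacteroidetes, the Bacteroidetes share rises above its true value. A minimum requires them to amplify no better than the community average, which is exactly what she doesn't know. Underrepresentation is a real risk, but its size and even its direction are unestablished.

So she should budget for several percent, with her assumed 8%, or 3,200 reads, serving only as the no-bias reference and with no forecast of a halving. I have little confidence in any exact share, but I am confident that it cannot be reported as a minimum. The plan should say that read share is a primer-dependent relative abundance, uncorrected for coverage, which may lie above or below gene-copy share. Before using her only run, she should spend an afternoon locating the mismatches in soil Bacteroidetes such as Chitinophagaceae, and change primers if they cluster at the 3′ end.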